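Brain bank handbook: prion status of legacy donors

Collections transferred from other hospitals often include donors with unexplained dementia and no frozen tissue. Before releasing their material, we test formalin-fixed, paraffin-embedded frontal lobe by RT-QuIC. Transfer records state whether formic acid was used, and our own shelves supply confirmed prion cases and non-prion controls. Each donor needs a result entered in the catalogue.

1. Deface with a new blade and change it again before sampling, for every block. Microtomes can pass prions between donors.
2. Titrate positives, weak ones included, and dozens of controls over 10⁻² to 10⁻⁸. A few controls can miss sporadic signals. Match formic acid treatment, which reduces seeding.
3. Repeat step 1 on reacting controls and retest. Carry-over can persist where chance reactions fade, and diluting it away sacrifices sensitivity.
4. Adopt the single best-separating dilution, trying 10⁻⁴ tissue (1:1,000 from 10% homogenate) first. Richer loads do amplify after dewaxing, but in some laboratories so do their negatives.
5. Keep reader settings fixed and score samples by averaging four well maxima. Enter "positive" for scores above the control mean plus five standard deviations with at least two wells rising, because spurious signal usually affects one.
6. For one rising well, run four more, judge all eight and test a clean recut. Send reactivity limited to 10⁻² or 10⁻³ for immunohistochemistry, as it could be weak disease.
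7. Confirm the settings on separate known donors, since the original panel flatters them.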